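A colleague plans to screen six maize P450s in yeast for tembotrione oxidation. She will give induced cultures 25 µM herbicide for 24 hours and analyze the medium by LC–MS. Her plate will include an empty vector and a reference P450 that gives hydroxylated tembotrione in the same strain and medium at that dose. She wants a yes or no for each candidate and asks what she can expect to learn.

A product peak appears in such a screen when herbicide reaches the enzyme, is oxidized, and accumulates in the medium as enough metabolite to detect. An active plant P450 can fail that test. With nicosulfuron, for example, yeast cultures can show no product even though their microsomes hydroxylate it. The concern arises whenever a format has not been shown to work for the particular substrate.

Her plan already answers that concern. Tembotrione gives product in whole cells, and her reference enzyme demonstrates this with the same compound, strain, medium and dose as the candidates. She can expect a clear peak from the reference, none from the empty vector, and a peak from any candidate with enough activity to detect.

Microsomes would be needed for specific activities, but she only wants to know whether turnover occurs. She should run the screen as planned. Provided the controls behave as usual, she should score candidates with product as active and report the others as below the assay's detection limit.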